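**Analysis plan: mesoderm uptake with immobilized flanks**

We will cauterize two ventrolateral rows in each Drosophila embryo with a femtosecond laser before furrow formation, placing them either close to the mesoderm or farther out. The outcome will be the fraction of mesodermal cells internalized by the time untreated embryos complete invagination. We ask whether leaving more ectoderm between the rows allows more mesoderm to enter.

Endpoint counts alone would confuse wider spacing with failed restraint. In these embryos, anchors focused 2–5 μm below the surface hold briefly and then release, while those at the tissue–vitelline membrane interface can persist through invagination. Acting on this informal laboratory experience, we will target the interface and refocus along the embryo's contour. Every row will be scored for detachment and tearing on kymographs sampled every 15–20 s. We will report failures and subsequent movement separately for each spacing, and compare internalized fractions among embryos whose rows both held.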